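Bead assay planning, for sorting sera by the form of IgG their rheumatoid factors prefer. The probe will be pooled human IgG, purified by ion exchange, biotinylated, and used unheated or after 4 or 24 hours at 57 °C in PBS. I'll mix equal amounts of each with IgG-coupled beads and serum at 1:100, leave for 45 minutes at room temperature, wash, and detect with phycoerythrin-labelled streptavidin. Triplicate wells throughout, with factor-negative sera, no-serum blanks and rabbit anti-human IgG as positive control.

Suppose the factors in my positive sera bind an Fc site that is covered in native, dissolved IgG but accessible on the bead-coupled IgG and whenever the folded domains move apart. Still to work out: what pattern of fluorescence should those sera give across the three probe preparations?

Your signal requires a factor to bridge bead IgG and biotinylated probe. On your premise the beads capture factor in every positive well, while native serum IgG, roughly 100 µg/ml at this dilution, competes little. Fluorescence therefore depends on how much probe exposes the site.

Domains that simply move apart could close again on cooling. However, although 57 °C is below IgG's main unfolding transitions, hours of heating should trap a growing fraction in altered, often aggregated forms. Heavy precipitation or competition with the beads could reduce the 24-hour signal, but is unlikely to erase it.

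Equal probe masses also don't give equal signal per binding event. Aggregates carry more biotin and survive washing better, and negative sera cannot cancel that advantage. It pushes in the predicted direction, but could give a similar pattern with factors that bind native IgG weakly.

Expect unheated probe near the negative-serum background, a clear increase at 4 hours, and probably the highest signal at 24 hours. Negative sera and blanks should stay low, while the rabbit antibody should bridge all three. Before sorting sera by conformational preference, compare size-exclusion monomer and aggregate fractions, because the rise alone won't separate site exposure from avidity.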